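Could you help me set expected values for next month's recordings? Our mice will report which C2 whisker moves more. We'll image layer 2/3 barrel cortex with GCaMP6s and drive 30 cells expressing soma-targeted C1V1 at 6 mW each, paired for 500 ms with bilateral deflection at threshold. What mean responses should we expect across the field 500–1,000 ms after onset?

Expect three outcomes, which a blanket discount would blur. Contralateral-preferring targets average their light-only plus whisker-only response. Untuned and ipsilateral-preferring targets miss that total by roughly 0.1 ΔF/F. Whisker-responsive neighbours outside the ensemble keep about four-fifths of their whisker response.

Run a few pilot sessions shuffling light, bilateral, paired, blank and unilateral trials. Classify activated targets from the unilateral trials, then calculate each class's gap as light plus bilateral minus paired. If the pattern appears, discount the neighbours, take the measured gap off untuned and ipsilateral targets, and begin with no deduction for well-driven contralateral targets.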